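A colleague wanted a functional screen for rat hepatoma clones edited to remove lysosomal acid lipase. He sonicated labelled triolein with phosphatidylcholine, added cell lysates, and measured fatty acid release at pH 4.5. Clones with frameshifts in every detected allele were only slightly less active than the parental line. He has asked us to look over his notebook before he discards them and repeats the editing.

Trying new guide RNAs is the natural first move, but this screen could reject perfectly good knockouts. Phosphatidylcholine alone leaves lysosomal acid lipase underactive in the parental cells, so any other acid lipases account for more of the signal. In mouse liver fractions, knockouts can even match wild type. Whether rat hepatoma cells have a similar background is uncertain and needs checking directly.

He should keep the clones and remake the substrate with negatively charged lipids. A suitable mixture is 45 µM phosphatidylcholine/phosphatidylinositol at 3:1 molar, 17 µM bis(monoacylglycero)phosphate and 300 µM triolein. He should then test each lysate on the old and new substrates with vehicle, 20 µM Lalistat 2 or 20 µM orlistat. Detergent must match throughout, since Triton X-100 suppresses activity.

The new substrate should separate parental cells from true knockouts more clearly. Vehicle minus Lalistat estimates the targeted enzyme and should approach zero in a null clone. Orlistat should remove most remaining lipase activity. His original emulsion is useful for investigating that remainder.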